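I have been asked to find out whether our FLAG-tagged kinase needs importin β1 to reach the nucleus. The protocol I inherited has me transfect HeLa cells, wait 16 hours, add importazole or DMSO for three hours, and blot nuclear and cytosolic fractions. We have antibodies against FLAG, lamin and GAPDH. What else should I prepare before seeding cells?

I need a non-nuclear FLAG protein on the same promoter, given both treatments. Importazole can lower the abundance of transiently expressed proteins within three hours, so my cytosolic band might fade even with import blocked. The control's cytosolic loss will estimate that general decline. I will claim import dependence only if the kinase reproducibly loses proportionally more nuclear signal than that, and more than it loses from the cytosol, while the control's nuclear background holds. Labs differ on this decline, and my control may not track the kinase, so I will also compare drug and DMSO whole lysates for both.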